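**Choosing source markers**

A separation reports one component wherever several travel too closely to be told apart. When an antibody fragment from bovine plasma is purified by size, for example, light-chain pairs of about 50 kDa emerge with the 55 kDa product. The peak looks clean, and all of it is booked as product. Peak shape cannot certify purity in any such method.

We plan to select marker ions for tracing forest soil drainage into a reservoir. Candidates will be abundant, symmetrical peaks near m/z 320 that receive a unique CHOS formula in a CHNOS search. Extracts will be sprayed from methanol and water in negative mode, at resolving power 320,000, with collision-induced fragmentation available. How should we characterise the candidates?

Each candidate is defined by one coordinate, so neighbours within about 1 mDa will be absorbed into it. The CHOS ion is our product, and the likely equivalents of the light chains are ions containing P, Cl or F. Their frequency is unknown, but one arriving from another source could be counted as forest drainage. Unlike isomers, they make the formula itself incomplete, and keeping only fragments that fit it erases their traces.

1. Recalibrate on CO₂ and H₂O losses, retaining unassigned peaks.
2. Calculate every measured precursor-minus-product difference among singly charged ions in each window.
3. Match these, initially within ±0.2 mDa, to negative-mode reference losses, including P, Cl and F losses.
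4. Before filtering, list matches that contradict each formula, and test them with decoys and altered tolerances.
5. Where they recur above chance, repeat the assignment with those elements. Hold the marker back pending higher resolution or isotopic evidence, such as ³⁷Cl at +1.9970 Da.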